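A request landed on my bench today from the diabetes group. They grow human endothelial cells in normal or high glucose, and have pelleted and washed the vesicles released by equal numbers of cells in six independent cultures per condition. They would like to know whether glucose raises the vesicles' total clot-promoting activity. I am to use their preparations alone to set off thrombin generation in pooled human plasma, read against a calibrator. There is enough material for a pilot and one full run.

The natural first move is to use ordinary pooled plasma, leave out corn trypsin inhibitor and phospholipid, and accept anything that rises above the blank. I agree with the omissions, since the inhibitor would hide contact activity and extra lipid would blur the comparison. But vesicles from resting cells are probably feeble, and tissue factor pathway inhibitor (TFPI) in the plasma could delay their curves until they run off the end of the recording. Duplicates would scatter, endogenous thrombin potential would be unavailable, and peaks would read high for lack of the alpha-2-macroglobulin correction. Discarding those wells would gut my control condition.

So the essential job is to disable TFPI, in plasma quiet enough to tolerate it.

First I need a pool drawn into low-contact-activation citrate tubes, such as Sarstedt Monovette 0.106 M, with the first tube thrown away. I cannot assume that any plastic tube will give a flat blank. The blood gets 15 minutes at 2,000 g at room temperature, and the plasma is pooled, spun again and aliquoted at −80°C.

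Next comes the step that matters most. Thawed plasma spends 15 minutes at 37°C with inhibitory anti-human TFPI antibodies. My pilot will try concentrations around a starting 100 µg/mL, looking for finished normal-glucose curves alongside blanks that stay flat. I need that check because the modest evidence concerns circulating vesicles, and is thinner still for the tubes. I will also test washed material from cell-free medium.

For the full run, I pipette 70 µL treated plasma, 10 µL vesicles and 20 µL Tris-buffered saline with 0.5% albumin in duplicate, using treated plasma for the calibrators too. I warm the plate for 10 minutes, dispense calcium with fluorogenic substrate and follow it for 90 minutes.

Finally, I compare peak thrombin between conditions. If the group asks how glucose affects TFPI regulation, that will need another assay.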